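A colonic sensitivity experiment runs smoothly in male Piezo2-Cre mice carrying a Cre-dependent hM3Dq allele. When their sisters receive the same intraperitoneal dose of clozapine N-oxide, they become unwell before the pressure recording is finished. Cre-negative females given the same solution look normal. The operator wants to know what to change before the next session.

Stop dosing these females, and apply humane endpoints to any struggling to breathe. Receptor expression throughout the Piezo2 lineage makes ordinary doses potentially lethal to them. Even roughly a hundredfold reduction can cause dyspnea, as can intrathecal injection, and no safe, effective dose is established.

Restart with Piezo2-Cre mice lacking the hM3Dq allele. Inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colon wall, wait two months, and give 2 mg/kg intraperitoneally while watching breathing. Verify ganglion labeling, and prepare males identically as positive controls, because correctly targeted females may not become hypersensitive.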